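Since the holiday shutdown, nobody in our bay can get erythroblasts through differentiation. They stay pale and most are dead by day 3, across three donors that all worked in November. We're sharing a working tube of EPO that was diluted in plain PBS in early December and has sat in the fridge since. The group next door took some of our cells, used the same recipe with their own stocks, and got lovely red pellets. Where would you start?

I'd start by replacing that EPO. Diluted in PBS without carrier protein, it sticks to the tube and loses activity over weeks, and erythroblasts deprived of it die before they hemoglobinize. Your neighbors' result largely clears the cells and the recipe.

Borrow some of their EPO and split one culture into your medium with old EPO, your medium with their EPO, and their complete medium, using your usual dose (typically 3 U/mL). Put a duplicate of the last well in their incubator. Viability should give you the answer in two to three days, with color following.

If their EPO rescues your medium, you're done. If only their complete medium works, swap in their holo-transferrin next, checking that yours isn't the apo form, since iron starvation also leaves cells pale. Then try their serum or plasma and base medium. If cells survive only in their incubator, check your CO2, temperature and water pan, any of which could have drifted over the shutdown.

Make the replacement EPO from a fresh vial in PBS with 0.1% BSA, at 100 U/mL or more. Freeze small aliquots at minus 80, and keep a thawed one in the fridge for no more than a week. Discard any medium made with the old tube, and restart from frozen cells, as the dying cultures won't recover.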